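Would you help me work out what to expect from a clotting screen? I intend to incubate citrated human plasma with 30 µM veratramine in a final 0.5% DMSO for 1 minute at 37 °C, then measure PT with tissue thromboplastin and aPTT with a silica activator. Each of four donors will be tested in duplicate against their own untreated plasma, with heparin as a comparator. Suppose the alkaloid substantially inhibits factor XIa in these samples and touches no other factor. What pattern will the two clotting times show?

Both tests were developed for citrated human plasma, so your material suits them. What matters is where each enters the cascade. Silica activates factor XII, which generates XIa, and XIa must then activate IX for the aPTT to proceed normally. The PT uses so much tissue factor that VIIa activates X directly, and the clot forms without any meaningful contribution from XI.

Your untreated reference lacks DMSO, so any solvent effect will be attributed to the alkaloid. At 0.5%, however, that effect should be small beside the delay from substantial XIa inhibition. Adding matching DMSO to the reference is tidy, but it is unlikely to alter the pattern.

You might also wonder whether one minute is enough, since XIa is only generated after the activator is added. The compound stays in the mixture through contact activation and recalcification, so it is present when its target appears, and you have stipulated that inhibition is substantial in these samples. Just keep the reagent's usual activation period as a separate step.

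You should see a prolonged aPTT with an essentially unchanged PT in each donor. The size of the prolongation depends on residual XIa activity and your reagent's sensitivity, so it cannot be predicted from 30 µM alone. Unfractionated heparin should also prolong the aPTT, with little PT change at ordinary concentrations, particularly if your thromboplastin contains a heparin neutraliser. The pattern would fit XIa inhibition, although by itself it would not distinguish this from an effect on VIII, IX or XII.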